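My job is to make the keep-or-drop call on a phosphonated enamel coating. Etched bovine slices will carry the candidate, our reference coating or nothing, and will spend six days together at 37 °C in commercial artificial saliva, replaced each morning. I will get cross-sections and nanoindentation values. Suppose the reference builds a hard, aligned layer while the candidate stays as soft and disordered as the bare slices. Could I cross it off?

I would hesitate if the failure came only from remineralization buffer, since two related peptides look ineffective after three days there yet repair bovine enamel in artificial saliva. These slices, though, get the full six days in saliva, and a successful reference beside them would show that the setup supports repair. The negative would mean what it appears to mean.

I will compare the replicates with the controls as usual, with no extra medium. If that pattern holds, I will reject the candidate for these conditions and keep the reference.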